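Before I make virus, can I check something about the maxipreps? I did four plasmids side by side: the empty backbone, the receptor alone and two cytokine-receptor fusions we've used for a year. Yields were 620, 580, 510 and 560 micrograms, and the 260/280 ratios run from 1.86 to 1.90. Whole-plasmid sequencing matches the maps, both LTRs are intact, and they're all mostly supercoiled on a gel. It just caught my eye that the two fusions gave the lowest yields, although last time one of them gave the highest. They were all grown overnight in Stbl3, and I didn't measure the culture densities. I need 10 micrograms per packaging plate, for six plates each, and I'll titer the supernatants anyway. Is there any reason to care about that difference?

No, there's no reason to care. Yields of 510 to 620 micrograms are all within about 10% of their average, which is ordinary variation in culture density and column recovery. One of the fusions coming top last time fits that too.

The sequence, LTRs, purity and supercoiling are what matter for packaging, and all four preps pass. You need 60 micrograms of each, so even the smallest covers eight full runs. Go ahead and make the virus.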